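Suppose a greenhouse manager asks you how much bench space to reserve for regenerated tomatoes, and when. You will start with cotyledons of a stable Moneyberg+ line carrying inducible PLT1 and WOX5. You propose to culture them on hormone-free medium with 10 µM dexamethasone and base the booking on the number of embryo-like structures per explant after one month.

1. Why would that booking be wrong?

Inducer throughout the medium gives plentiful globular structures that arrest, leaving your benches empty.

2. How should you induce instead?

Use alginate beads, whose fewer embryos can form plants. Set 10 µl drops of sterile 1.6% alginate in 1% calcium chloride. Equilibrate them in liquid MS for over an hour, then with 10 µM dexamethasone added. Place them atop explants on medium lacking hormones and inducer.

3. What should determine the reservation?

Estimate space from cotyledonary embryos, counted from week four. Book for roughly eleven weeks after induction, plus rooting time.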